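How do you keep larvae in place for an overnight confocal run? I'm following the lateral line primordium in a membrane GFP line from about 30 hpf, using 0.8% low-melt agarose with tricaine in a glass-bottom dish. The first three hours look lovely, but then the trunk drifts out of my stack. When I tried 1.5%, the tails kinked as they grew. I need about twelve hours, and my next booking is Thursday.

Your embryo is probably growing out of the stack, so give the tail room. Mount it on its side against the glass in 1% agarose, then cut away the set gel around and beyond the tail, behind the yolk extension, leaving the head and yolk anchored.

Cover with E3 containing 0.016 to 0.02% tricaine, fit the lid and equilibrate at 28°C for 30 minutes. Add 50 µm of stack on either side and an overlapping tile tailwards, and image several embryos every ten minutes.

Before Thursday, try a mount overnight in the incubator. If the freed tail lifts, cover it with 0.3% agarose. If the glass itself drifts out of focus during imaging, use hardware autofocus.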